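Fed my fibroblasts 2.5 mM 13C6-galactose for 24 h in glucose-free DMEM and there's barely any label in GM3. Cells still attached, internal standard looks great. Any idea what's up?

My best bet is the glucose-free medium. Fibroblasts use galactose poorly as fuel, so they can stay attached while probably making little new glycolipid. Repeat in regular growth medium with 25 mM glucose and 2.5 mM tracer, without starvation. Low-glucose DMEM can label poorly too. The size of the gain is uncertain, so compare 0, 5 and 25 mM glucose for 24 hours, measuring labeled GM3 per mg protein and labeled fraction.

Also check your masses. Galactose feeds both UDP-galactose and UDP-glucose, so new GM3 is mostly M+12, which an M+6 method would miss. Reinject your extract looking for M+6, M+12 and M+18 in the 16:0 and 24:1 species. In negative mode, include the sialic acid fragment at m/z 296 as well as 290. Check hexosylceramide M+6 and LacCer M+12 in the same run.

If those precursors are well labeled but GM3 isn't, slow turnover is likely, especially in confluent fibroblasts. Start at 50 to 60% confluence and collect at 24, 48 and 72 hours.

If the precursors are poorly labeled too, that fits the medium. Along with glucose, supply 2 to 4 mM glutamine and 1 mM pyruvate.

Next time, include an unlabeled well for background and one with 5 mM 13C6-glucose. If only the glucose tracer labels GM3, galactose use is the bottleneck, and you have a fallback tracer.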